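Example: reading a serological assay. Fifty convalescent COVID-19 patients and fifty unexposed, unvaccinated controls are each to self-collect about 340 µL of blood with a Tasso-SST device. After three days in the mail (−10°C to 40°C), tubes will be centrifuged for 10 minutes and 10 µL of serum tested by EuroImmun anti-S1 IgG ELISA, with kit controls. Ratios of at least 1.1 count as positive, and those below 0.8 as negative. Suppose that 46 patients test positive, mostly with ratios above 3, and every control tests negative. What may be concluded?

Your patient and control samples share the same device and postal treatment, but the kit calibrator does not, so any transit damage would not cancel in the ratio. Nor would it cancel between groups, since only the patients have specific antibody to lose. The question is how much damage is plausible.

IgG is a sturdy protein, and three days at up to 40°C, or a freeze and thaw, should cost little binding activity. A ratio above 3 would need to fall by more than about two thirds to lose its positive call. Modest loss could affect a sample near the cutoff, but would make your detection rate slightly conservative.

Freezing or heating unspun blood can certainly burst red cells. However, the serum is diluted about a hundredfold and the wells are washed before detection, so little haemoglobin remains to interfere, and the released cell fluid should dilute the antibody only modestly. If haemolysis or capillary collection raised background enough to create positives, you would expect some among the fifty similarly handled controls, and there were none.

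You can conclude that self-collected, mailed samples distinguish convalescent patients from unexposed people well with this assay. Sensitivity was 92% (95% interval roughly 81 to 98%) and specificity was 100% (roughly 93 to 100%). Four patients without a positive result is unsurprising given weak or waning responses, and does not by itself suggest shipping damage or exclude past infection. Paired venous samples would be needed only to claim that the ratios are numerically interchangeable with those from conventional serum.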